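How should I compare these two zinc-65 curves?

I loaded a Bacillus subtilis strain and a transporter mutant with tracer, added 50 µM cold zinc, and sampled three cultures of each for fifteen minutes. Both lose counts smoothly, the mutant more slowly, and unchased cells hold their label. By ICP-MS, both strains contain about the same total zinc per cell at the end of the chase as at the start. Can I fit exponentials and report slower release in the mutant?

Yes, fit them and report the difference.

Slow label loss can mislead when the cold metal itself overloads a strain, typically at a dose near the one that halves its growth. Zinc then piles up inside, where it may inhibit the cells and dilute the tracer competing for export. That requires a large rise in cellular zinc. Your totals stayed level in both strains, so this explanation does not apply, and you have no reason to change the dose or repeat the experiment.

For each culture, fit C(t) = C0 × exp(−kt), where C is the cell-associated label. Calculate the initial rate as k × C0, checking that the fitted C0 is close to the load you measured, since an overshoot inflates that rate. Compare k between strains using the independent cultures as replicates, and show the fraction retained at fifteen minutes beside the unchased controls.

Describe the result as slower net zinc efflux in the mutant under a 50 µM chase. The word "net" allows for any tracer uptake that continues during sampling.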